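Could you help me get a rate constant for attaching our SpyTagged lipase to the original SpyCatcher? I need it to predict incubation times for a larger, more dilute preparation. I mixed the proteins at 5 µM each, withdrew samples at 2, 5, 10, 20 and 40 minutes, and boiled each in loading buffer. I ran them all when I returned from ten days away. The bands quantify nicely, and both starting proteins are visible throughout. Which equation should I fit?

The usual approach is to fit these band fractions against sampling time, but that assumes the reaction ended when you boiled it. Coupling can apparently continue in stored SDS samples, perhaps because some SpyCatcher refolds. Extra conjugate could make your reaction look faster and lead you to stop the large preparation too soon. Your present fractions are upper bounds. Evidence on the size of the error is sparse, and although around twofold is possible, there is no valid correction. Reboiling will not help, because the bond is irreversible.

1. Prepare a gel first. Start separate reactions 40, 20, 10, 5 and 2 minutes before a common finishing time, at the temperature and in the buffer you will use for the large batch.
2. At the finish, add SDS buffer to all of them, heat at 95 °C for five minutes and run them immediately. This step matters more than any choice of fitting method.
3. Include an equal load of unreacted lipase. Calculate f = 1 − U/U0 from the free lipase intensity in each sample, U, and in that reference, U0.
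4. For equal starting concentrations c, fit f = kct/(1 + kct), where t is time and k is the second-order rate constant. Replicate with a fresh gel each time.
5. Predict the incubation as t = f/[kc(1 − f)], using your target fraction and new concentration. Confirm it on a small scale, again loading at once.

Should you need to keep samples in future, test that first. Compare immediate and stored portions of one unfinished reaction, using your longest delay and normal thawing. Alongside them, run a mixture of individually denatured partners at 5 µM each, both fresh and stored. Rely on storage only if the portions agree within replicate variation and that mixture gives essentially no conjugate.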